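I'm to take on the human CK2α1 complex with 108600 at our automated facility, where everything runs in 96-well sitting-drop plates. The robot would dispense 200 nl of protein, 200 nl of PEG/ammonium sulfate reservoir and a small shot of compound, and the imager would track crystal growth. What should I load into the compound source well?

Our default would be DMSO, but in cover-slide drops with this kinase and precipitant, 108600 from DMSO gives dense precipitate instead of crystals. What works there is 10 mM compound in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, at 0.2 µl per 2 µl.

That scales to 40 nl for my 400 nl drops. Success in this format isn't established, so I'll load that formulation, check that the robot dispenses it accurately, and run one row to look for crystals before filling the plate.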